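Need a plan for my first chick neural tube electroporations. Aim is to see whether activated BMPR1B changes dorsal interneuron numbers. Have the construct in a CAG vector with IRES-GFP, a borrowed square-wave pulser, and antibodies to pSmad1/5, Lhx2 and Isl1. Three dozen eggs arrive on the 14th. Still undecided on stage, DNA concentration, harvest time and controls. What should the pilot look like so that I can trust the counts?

I'd electroporate at HH14 to 16 with 1 µg/µl DNA and count 48 hours later, around HH24 to 25. That gets the receptor expressed while dorsal fates are being specified. Use the same vector expressing only GFP as your control, since electroporation itself can change cell numbers.

Incubate at 38°C for roughly 52 to 56 hours, starting two batches a day apart and holding the waiting eggs at about 15°C. Allow six eggs for practice, 18 for the receptor and 12 for GFP. Expect perhaps half to be usable at first.

Remove 3 ml of albumen, window, and fill the lumen with DNA containing Fast Green. With electrodes 4 mm apart at forelimb level, start with five 50 ms pulses at 20 to 25 V. DNA enters the side facing the positive electrode. Wet the electrodes with saline, look for bubbles to confirm current, and seal well, because drying kills many embryos. Lower the voltage if controls are damaged.

Take three receptor embryos and two controls at 18 to 24 hours to check for ectopic pSmad1/5 in GFP-positive cells. Fix all embryos for one to two hours in cold 4% paraformaldehyde and cryosection at 12 to 14 µm. Stain for GFP too, as IRES expression can be dim.

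Count Lhx2 cells for dI1 and dorsal Isl1 cells for dI3, excluding motor neurons and dorsal root ganglia. Include only embryos with good dorsal GFP, deciding before you see the markers. Count five nonadjacent sections per embryo blind, calculate one electroporated to unelectroporated ratio per embryo, and compare groups. Control ratios should be close to one. Record each side's area too, since strong BMP signalling can alter growth and survival.

I'd expect extra or ventrally displaced Lhx2 cells. If pSmad rises without a change, try HH11 to 12, and if the tube is distorted, halve the DNA. In the unlikely event that dorsal pSmad falls below the unelectroporated side, excess receptor might be tying up type II receptors needed for endogenous signalling, so see whether co-expressing BMPR2 restores it, with BMPR2 alone as a control. Once the pilot works, repeat to reach six to eight good embryos per group.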